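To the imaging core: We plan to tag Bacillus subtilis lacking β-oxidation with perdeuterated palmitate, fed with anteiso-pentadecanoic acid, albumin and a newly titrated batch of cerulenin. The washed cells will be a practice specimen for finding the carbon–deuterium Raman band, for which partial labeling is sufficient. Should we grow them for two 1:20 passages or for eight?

Cerulenin's variable potency would be the usual concern, but your titration covers it. Your choice does involve diluting out molecules that cells can also manufacture, and any continuing manufacture would put replacement behind the arithmetic. That may be why full clearance and adaptation can take this organism five to eight passages when two look sufficient.

The delay causes trouble when an experiment needs the native chains gone, or takes the dilution figure as its purity. Yours needs only part of the membrane labeled. Two passages give nearly nine doublings that depend on the supplied fatty acids, and leftover native chains won't obscure the carbon–deuterium band. Use two, wash as planned, and bring the cells over.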